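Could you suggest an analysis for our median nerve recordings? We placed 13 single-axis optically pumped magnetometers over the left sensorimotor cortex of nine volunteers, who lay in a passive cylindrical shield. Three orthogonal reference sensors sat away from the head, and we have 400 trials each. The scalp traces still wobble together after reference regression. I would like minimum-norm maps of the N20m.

Add first-order homogeneous field correction (HFC) provisionally, and judge it by signal-to-noise ratio (SNR). Your sensor peaks may halve, because brain fields look partly uniform across a small patch. That makes skipping it tempting, but interference surviving regression can shrink much more, and leaving it in can displace the source.

Filter, drop bad channels so their noise cannot spread, and regress out the references. Stack the n remaining unit orientations into an n × 3 matrix N. Multiply both data and lead field by M = I − N pinv(N), then epoch and whiten at rank n − 3.

Most importantly, repeat the analysis without HFC on identical channels and trials. At sensor and source levels, calculate SNR = |peak mean − baseline mean| / baseline standard deviation, using 3 ms around the N20m and a baseline from −200 to −100 ms. Keep HFC if SNR improves across volunteers and the maximum lies near the central sulcus. Evidence for the benefit is limited, so let this comparison decide, ideally reserving separate trials for reporting.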